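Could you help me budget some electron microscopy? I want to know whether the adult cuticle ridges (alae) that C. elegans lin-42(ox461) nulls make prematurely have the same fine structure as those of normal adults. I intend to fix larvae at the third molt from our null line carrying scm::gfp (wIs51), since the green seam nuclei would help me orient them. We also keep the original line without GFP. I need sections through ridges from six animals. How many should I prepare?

Prepare the line without GFP, and base your budget on that strain. Essentially all unmarked lin-42(ox461) larvae form precocious alae at the third (L3) molt, whereas almost none do when they carry wIs51. With the green line, you would pay to section mostly ridgeless cuticle and might blame the fixation.

The number to prepare is roughly 6/(p × r), where p is the fraction of animals with ridges and r is the fraction that yield usable sections. For unmarked nulls, p is close to one. If your facility expects half the specimens to be usable, that means about twelve animals. With wIs51, p is near zero and the number becomes impractical.

I would proceed as follows.

1. Hatch the unmarked nulls sparsely on OP50 bacteria at 20°C. Never let the food run out, because starvation can suppress early alae too.
2. Select L3-molt larvae by their vulval invagination, without relying on age.
3. Examine at least 20 by differential interference contrast, which shows alae without any label. Record ridges as absent, partial or complete, so that you can describe the population your specimens represent.
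4. Recover animals with ridges for fixation. Where the ridges are partial, note their position relative to the vulva so that you cut in the right place.
5. Process unmarked wild-type young adults alongside them as your structural reference.

If orientation requires fluorescence, elt-5::his-24::mCherry (gaIs233) labels seam nuclei and preserves the frequency of early alae in this null. A slight effect on ridge completeness has not been ruled out, which is a reason to prefer unmarked animals for structural work. Don't substitute mlt-10::gfp (mgIs49), as it leaves only about one null in four with ridges.

Ask the facility for its usual yield, then book 6/r unmarked nulls plus a few spares.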